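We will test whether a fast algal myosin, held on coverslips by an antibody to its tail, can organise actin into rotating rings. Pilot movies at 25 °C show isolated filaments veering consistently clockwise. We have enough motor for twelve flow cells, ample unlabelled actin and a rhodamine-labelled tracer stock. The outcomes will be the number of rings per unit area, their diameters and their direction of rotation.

The primary analysis will use chambers carrying about 15 filaments/µm², within the range of 5–20 where collective motion begins. We will not load as much actin as possible. Although rings need collisions, filaments must also curve out of the streams that form along the perfusion axis, and crowding appears to stabilise those streams. A few times the target density can delay rings by tens of minutes and leave many fields with none, making a capable motor look ineffective.

1. We will increase motor loading until single-filament curvature, κ in degrees/µm, levels off. The value 115/κ µm will serve as a rough lower estimate of ring diameter.

2. We will apply about 2.4 µM unlabelled filamentous actin with a known trace of labelled filaments, let it bind without ATP, and wash out the excess. Dense actin introduced with ATP and left unwashed tends to keep streaming.

3. We will calculate density as labelled count ÷ (area × labelled fraction). Chambers far from the target will be remade with adjusted loading.

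4. We will film for 15–20 minutes from ATP addition under low illumination. Rings will be counted and measured after minute ten, because some early ones dissolve.

5. A structure will qualify if it stays in place and rotates clockwise, matching the single filaments. Backward movement by roughly a tenth of its filaments is acceptable.

6. Persistent streams will prompt a lower density and a check of the wash, since longer filming only partly compensates. If filaments merely circle independently, we will raise the density.

Buffers will omit methylcellulose, which can destabilise rings at 0.5% or more, and bundling proteins, which can alter their size and timing. The target rests mainly on one motor, and the lower limit is unknown, so we will reserve chambers to check densities on either side and recalibrate if filament length changes.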